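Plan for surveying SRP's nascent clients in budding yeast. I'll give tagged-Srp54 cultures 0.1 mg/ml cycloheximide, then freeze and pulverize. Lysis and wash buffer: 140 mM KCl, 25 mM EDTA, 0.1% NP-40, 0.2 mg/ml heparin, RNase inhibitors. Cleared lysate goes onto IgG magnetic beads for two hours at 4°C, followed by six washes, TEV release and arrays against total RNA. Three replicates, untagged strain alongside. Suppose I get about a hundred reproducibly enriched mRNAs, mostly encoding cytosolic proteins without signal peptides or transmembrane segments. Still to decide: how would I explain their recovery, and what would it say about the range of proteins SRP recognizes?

Your arrays will respond to any RNA that stays with tagged Srp54 through the washes. Reading that as recognition of a nascent protein requires an intact bridge from SRP, through the chain and the large ribosomal subunit, to the mRNA held by the small subunit.

The buffer breaks that bridge. With 25 mM EDTA and no added magnesium, the chelator far exceeds the magnesium supplied by the lysate. These are standard conditions for dissociating polysomes into subunits and releasing mRNA, and cycloheximide does not protect against them. After two hours and six washes, I would expect most ribosome-mediated recovery to be gone, even if SRP still holds some chains or large subunits.

What could then give a hundred reproducible hits? Messages could bind directly to SRP, travel with a copurifying RNA-binding protein, or stick to the beads. The untagged strain and TEV release deal reasonably well with bead binding, and heparin reduces nonspecific association. However, RNA that binds the SRP particle, even after lysis, would be absent from the mock and present in every replicate. Normalization can also make a tiny residual yield look strongly enriched. Your list is therefore what you could see if no nascent clients were captured at all, and the scarcity of secretory and membrane protein messages supports that reading.

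I would explain these mRNAs as EDTA-resistant, probably ribosome-independent associations, or as background where they also appear in the mock. They would not show that SRP recognizes cytosolic nascent proteins or has a broader range of clients. For the survey, replace the EDTA with roughly 5 to 10 mM MgCl2 and keep cycloheximide in the lysis and wash buffers. Check that eluates contain both 18S and 25S rRNA and a known client message such as DAP2. Keep an EDTA-treated portion as a control, and count as candidate nascent clients those messages whose recovery it abolishes.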